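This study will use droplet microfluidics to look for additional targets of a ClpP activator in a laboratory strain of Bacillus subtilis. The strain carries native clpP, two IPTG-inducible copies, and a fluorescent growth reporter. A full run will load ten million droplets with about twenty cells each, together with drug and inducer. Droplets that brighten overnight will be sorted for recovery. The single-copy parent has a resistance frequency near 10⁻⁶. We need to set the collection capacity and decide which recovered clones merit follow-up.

**Capacity.** For rare events, expected positives equal droplets × cells per droplet × resistance frequency. We will use the parent's frequency, giving 10⁷ × 20 × 10⁻⁶ = 200 positives per run. Multiplying frequencies across copies predicts none, but assumes that all three must fail. Because ClpP subunits assemble from a common pool, one missense allele that spoils assembly can tie up the normal protein too. Encapsulation does nothing to change this.

**Expression.** Before sorting, we will quantify ClpP in parent and engineered cells given no additions, IPTG alone, drug alone, or both. Comparing the treated samples will estimate native and added contributions. The stress-responsive native promoter may supply most of the protein during exposure. Increased drug sensitivity will not count as proof of masking.

**Pilot.** Independent cultures of both strains will be screened at 10⁷ to 10⁸ cells each. Our expectation rests on sparse evidence, and this comparison will test it in droplets.

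**Resistance classes.** Recovered clones will be purified and tested over a wide concentration range, with inocula far below 10⁶ cells. Strong resistance will provisionally indicate the most expressed locus, and moderate resistance a weaker locus. Neither moderate resistance nor dim fluorescence will be scored as a new target.

**Genotypes.** We will amplify and sequence each copy with its promoter separately in clones from every class. Whole genomes will be reserved for the few clones, if any, with all copies intact.

**Mechanism.** Purified variant will be titrated into constant wild-type ClpP at ratios from 1:1 to 4:1, and drug-activated proteolysis will be compared with an unrelated-protein control. Distinct tags and native-gel immunoblots will test for mixed complexes.

**Stopping rule.** Similar pilot frequencies in the two strains will halt scale-up while we reconsider the design. Balancing the promoters might help, but remains untested, and weakly expressed copies can also produce resistant clones.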